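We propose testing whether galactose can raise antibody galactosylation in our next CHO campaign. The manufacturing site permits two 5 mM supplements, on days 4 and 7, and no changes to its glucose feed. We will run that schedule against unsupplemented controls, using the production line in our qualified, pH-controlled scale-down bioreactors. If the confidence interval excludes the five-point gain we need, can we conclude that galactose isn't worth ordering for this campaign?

Poor transfer between scales is the obvious objection, but your qualified model answers it.

I looked longer at the small dose of one nutrient amid plenty of a similar one. Such additions can seem inert, possibly because they stay too scarce to compete. Galactose can fail as a bolus yet work when it replaces much of the glucose feed, although labs disagree, and anyone dismissing the sugar altogether should check that first.

That masking may well occur here, but it misleads only when a null is extended to other regimens. You are testing the most that the site allows, over a feed it won't alter, so whatever limits the response in your reactors will also limit it in the campaign. Run the comparison as proposed. If the gain falls short, record galactose as insufficient under this regimen and leave it off the order.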